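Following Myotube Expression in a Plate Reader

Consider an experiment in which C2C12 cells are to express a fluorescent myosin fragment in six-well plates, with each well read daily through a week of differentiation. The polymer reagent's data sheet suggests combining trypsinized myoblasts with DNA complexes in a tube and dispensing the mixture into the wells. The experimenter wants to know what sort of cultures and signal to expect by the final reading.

The signal may well be weak. For reasons still unknown, polymer transfection in suspension can leave C2C12 cultures with many rounded cells and sparse, small, poorly expressing myotubes, although the differentiation defect has been assessed only visually. Cells transfected while attached express much better. Volume also matters. Each well is about the size of a 35 mm dish, where 200 µL of transfection solution gives less expression than 400 µL. Seed the plate first, wait for about 95% confluence, and replace the medium with about 400 µL per well, complexes included.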